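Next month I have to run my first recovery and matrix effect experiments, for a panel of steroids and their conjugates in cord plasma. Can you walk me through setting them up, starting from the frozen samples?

Build the experiment around three sets: plasma spiked before extraction (A), plasma extract spiked afterward (B), and standards in reconstitution solvent (C). Cord plasma is rich in endogenous steroids, so you also need unspiked plasma (U).

Aim for six donors at two spike levels in triplicate. At 100 µL per extraction, A, B and U need 1.5 mL per donor, so allow 2 mL. If plasma is scarce, measure recovery in a pool and save individual donors for matrix effects.

- Thaw on ice, mix, and spin at about 10,000 g for five minutes at 4 °C. Note any hemolysis and aliquot everything at once.
- Run a pilot pool first, then choose spikes of roughly two and five times each endogenous concentration, within the linear range. Sulfates will need far more than most free steroids.
- Spike A, keeping solvent below 5% of the volume, and give B and U the same solvent. Equilibrate for 30 minutes.
- Extract them together. A reasonable start is precipitation with four volumes of methanol, dilution below 10% organic and polymeric SPE. Ether extraction leaves most conjugates behind.
- Dry and reconstitute to identical volumes, spiking B and C at the concentration representing complete recovery. Add internal standards alongside the spikes, and to U at reconstitution.
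- Inject in randomized order, with an extracted water blank.

Using peak areas, recovery is (A minus U) divided by (B minus U). The matrix factor is (B minus U) divided by C, with values below one indicating suppression. Divide this by the internal standard's matrix factor, aiming for a result near one and a CV within 15% across donors. Consistent recovery of 60% is perfectly usable.

Where endogenous signal swamps the spike, use the labeled analog to measure both quantities. Keep the SPE flow-through and washes too, because polar conjugates are easily lost there, and analyzing those fractions shows which step needs less organic solvent.

Bound steroids can also be lost with the protein pellet. In the pilot, try releasing them with proteinase K (about 0.4 mg/mL with 5 mM calcium chloride, 15 minutes at 37 °C), then precipitating with half a plasma volume of 0.1 M zinc sulfate and one of cold methanol. Keep the digestion if endogenous yields beat those of undigested aliquots. I'd try this before phosphoric acid pretreatment, which can lower recovery.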